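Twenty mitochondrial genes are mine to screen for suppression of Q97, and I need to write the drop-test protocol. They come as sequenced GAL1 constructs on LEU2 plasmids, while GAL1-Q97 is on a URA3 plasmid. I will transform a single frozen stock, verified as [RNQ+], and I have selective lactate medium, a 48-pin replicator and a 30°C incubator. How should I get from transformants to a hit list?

A host without the prion would spoil any such screen, but this stock is verified. What catches my eye is the common promoter, which sets up a race between an insult and its antidote. In a race, only rapid protection shows clearly, and whatever needs several generations is liable to be scored as absent.

Q97 sets the pace here, with aggregation almost complete in six hours. If the cells first meet galactose on agar, a real suppressor may produce only isolated colonies, as even Hsp104 can. I would take them for spontaneous escapers, and my list would be too short.

I couldn't have deduced the fix, since it turns on Q97 early as well. Nevertheless, overnight growth in galactose lets suppressors form uniform spots while inactive genes still fail. Probably Rnq1 seeds are lost little by little and the protected cells take over.

I will therefore grow fresh, independent transformants in lactate, with Hsp104 and empty vector alongside, and split each culture. One part goes into selective 2% galactose overnight and the other stays in lactate. Both get equalized and pinned as tenfold dilutions on galactose and glucose. A hit should grow reproducibly and evenly beyond the preinduced vector, and I will count colonies in the direct set, taking a repeated excess over vector as support. Because preinduction can also enrich escapers, each hit then gets retransformed and checked for continued Q97 expression.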